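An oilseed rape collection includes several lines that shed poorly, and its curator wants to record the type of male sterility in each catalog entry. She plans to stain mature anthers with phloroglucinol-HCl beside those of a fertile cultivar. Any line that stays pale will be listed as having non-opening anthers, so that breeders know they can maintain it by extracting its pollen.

The proposed entry promises a closed anther and usable pollen, and this stain shows neither. It mainly registers coniferaldehyde residues in the wall. Arabidopsis cand1-3 would be cataloged wrongly under her rule, since its nearly unstained anthers open normally and most of the grains abort. The mismatch is known from that mutant, so for rape it is grounds for checking each line.

She should sample at least three plants per line along with the fertile cultivar. Toluidine blue sections should cover the equivalents of Arabidopsis stages 11 to 13, from before the septum opens until the control's stomium has split. Opening should be judged at the last stage, and pollen followed through all three because it can be lost late.

Intact anthers should also go into Alexander stain. Sealed anthers with purple grains belong under failed dehiscence, open ones with green, collapsed grains under abortion, and sealed ones with collapsed grains under both. Survivors need DAPI staining and a germination test before she calls them usable.

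She should assign sterility types from these observations and enter pale staining separately as altered lignin content or composition.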